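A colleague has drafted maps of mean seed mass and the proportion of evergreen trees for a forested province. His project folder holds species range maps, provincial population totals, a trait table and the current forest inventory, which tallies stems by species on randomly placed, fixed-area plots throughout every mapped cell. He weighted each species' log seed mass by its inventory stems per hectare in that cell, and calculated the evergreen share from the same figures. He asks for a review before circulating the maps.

The weighting is sound and should stay. The thing to check in maps like these is where the abundances came from. When only ranges are available, analysts sometimes spread each species' total population evenly over its range. Those densities can favor the wrong species in a cell, adding more error than would result from treating all species alike. In this project, stems were tallied inside every mapped cell. The weights reflect local abundance, so that source of error is absent.

He can finish with the standard procedure.

1. Confirm that all plots use the same minimum stem diameter, and state that the maps describe trees above that size.
2. For each species in each cell, divide the stems counted by the total area sampled to obtain the density n. Include the area of plots where that species was absent.
3. Match species to the trait table and let t be log seed mass, since seed masses are strongly skewed. Report the share of stems lacking a trait value.
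4. Calculate the cell mean as Σnt/Σn, using the same species in the numerator and denominator.
5. Calculate the evergreen proportion as the summed density of evergreen species divided by the density of all trees.
6. Resample whole plots within each cell to obtain uncertainty intervals, and flag cells where the intervals are wide.
7. Label both maps as summaries over individual stems, so that readers do not mistake them for summaries by biomass or canopy cover.

Neither the provincial totals nor the range outlines need to enter the calculation. There is also no reason to substitute equal species weights. A cell dominated by one spruce, with a scattering of four deciduous species, would then appear to be only one-fifth evergreen, although the inventory shows that most of its trees keep their needles. Once the intervals and labels are added, the maps are ready to circulate.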